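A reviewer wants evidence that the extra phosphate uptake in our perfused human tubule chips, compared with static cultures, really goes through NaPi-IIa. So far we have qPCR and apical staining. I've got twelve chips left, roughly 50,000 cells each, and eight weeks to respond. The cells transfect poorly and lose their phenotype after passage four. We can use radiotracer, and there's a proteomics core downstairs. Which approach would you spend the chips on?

I'd spend them on radiotracer uptake with two chemically distinct NaPi-IIa inhibitors. The reviewer wants functional evidence, and acute inhibition provides it without transfection or extra passages.

1. Use the first two or three weeks to work up conditions off the chips. Try BAY-767 and PF-06869206 on human NaPi-IIa, NaPi-IIb, NaPi-IIc and PiT-2 expressed in an easy line such as HEK293, choosing concentrations that block IIa and spare the others. Rodent selectivity data aren't enough. Don't substitute LC-1, which also blocks IIb and IIc despite its IIa label. Find the linear uptake window in static cultures.
2. Assign four chips each to vehicle and the two inhibitors, balanced across donors or seeding batches. Give passage-matched static cultures the same treatments.
3. Preincubate for about 15 to 30 minutes with matched DMSO, then apply 0.1 mM radiolabelled phosphate apically for around five minutes, if that is linear. Use the same flow for every chip, wash identically with ice-cold sodium-free buffer, and normalise counts to DNA or protein. Include sodium-free controls in the static arm.
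4. Test whether each inhibitor shrinks the difference between perfused and static uptake, using the interaction between culture condition and treatment. Inhibition in chips alone wouldn't show that the extra uptake is NaPi-IIa.

If both compounds remove most of the difference, you have a strong answer. If they disagree, suspect off-target or incomplete block before quoting a IIa share. If the difference survives both, soften the claim and look at IIc and the PiTs.

Targeted proteomics is the fallback if you can't establish selectivity, but it shows abundance only, and 50,000 cells may be too few for this membrane protein. Ask the core to try an equivalent static sample first. Lentiviral knockdown is worthwhile only if the reviewer insists on genetics and you have early-passage cells to spare.

Before committing any cells, run tracer and inhibitors through an empty device. PDMS and tubing can absorb hydrophobic compounds, and tracer trapped in dead volume can swamp such a small signal.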